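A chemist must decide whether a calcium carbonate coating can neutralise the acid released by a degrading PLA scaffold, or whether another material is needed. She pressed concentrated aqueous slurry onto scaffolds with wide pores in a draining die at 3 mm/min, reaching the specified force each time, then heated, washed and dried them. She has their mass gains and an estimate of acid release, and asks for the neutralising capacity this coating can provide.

Using these gains would probably understate the attainable capacity and could wrongly rule out carbonate. Capacity is at most 2Δm/100 moles of acid for Δm grams retained, and Δm depends on slurry entering the pores. Drainage time equals stroke divided by speed, so 3 mm/min allows fifty times longer than 150 mm/min, plausibly stiffening the slurry before entry despite equal force. Remake the scaffolds at 100–200 mm/min straight to the same load. Since support for this is preliminary, confirm that Δm levels off with speed, then calculate capacity from that value.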